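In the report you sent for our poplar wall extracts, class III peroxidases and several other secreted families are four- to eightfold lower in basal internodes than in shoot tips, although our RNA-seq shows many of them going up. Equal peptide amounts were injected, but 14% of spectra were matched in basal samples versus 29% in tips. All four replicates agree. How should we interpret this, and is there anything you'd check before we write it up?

I wouldn't report this as lower abundance yet. The halved match rate suggests that basal extracts differ chemically, and four replicates would reproduce a tissue-dependent bias just as well as real biology.

My leading explanation is phenolic oxidation in the older tissue, which modifies and crosslinks proteins so that their peptides go missing or unmatched. Next is poorer extraction, as peroxidases can become anchored in lignifying walls. Contaminants could also inflate the peptide assay, making the injections unequal. A real decrease remains possible, since protein need not follow RNA.

Start with the existing files. Compare total peptide signal and look for singly charged contaminants, then run an open search for mass shifts enriched in basal samples and a semitryptic search for degradation. Uneven losses among one protein's peptides suggest modification, while uniform losses suggest lower recovery or abundance. A negative search won't exclude crosslinking. Also check whether extra cytoplasmic protein is skewing normalization.

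At the bench, extract tip and basal tissue separately and mixed, and compare with extracts mixed afterward. Selective loss during coextraction implicates the prep, calling for better antioxidant protection and phenol cleanup. If basal tissue browns in an acidic buffer, where DTT alone is weak, try adding 10 mM TCEP and readjusting the pH before grinding, then see whether color and match rate improve. Digest the residual walls too, looking for the missing peroxidases.

If you must write now, describe these proteins as less abundant in the extractable fraction and give both match rates.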